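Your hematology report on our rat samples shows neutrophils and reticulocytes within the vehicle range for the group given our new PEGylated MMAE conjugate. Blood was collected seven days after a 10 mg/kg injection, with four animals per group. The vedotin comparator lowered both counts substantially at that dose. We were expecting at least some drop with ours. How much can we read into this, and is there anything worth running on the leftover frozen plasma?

It's encouraging, and plausible, since PEGylation can mask hydrophobicity and so reduce nonspecific uptake and acute marrow toxicity. The comparator shows that the study could detect a large effect. However, four animals at one dose and time can't exclude modest or cumulative suppression or establish a wider therapeutic window.

I'd consider three explanations, in this order:

1. Your conjugate really is gentler acutely, and a single 10 mg/kg dose is below its threshold for lowering counts. Comparable exposure would support this, and dose escalation would show the margin.
2. Day 7 missed an earlier, shallower dip. Reticulocytes in particular can fall and recover within a week, so earlier sampling is needed.
3. The rats saw less conjugated MMAE because of lower drug loading, faster clearance or a dosing problem. Check the drug-to-antibody ratio, injection records and concentration of any retained dosing solution, then match on payload next time.

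Yes, the plasma is worth using. Start with a total human IgG ELISA on each animal in both treated groups, using each conjugate as its own standard because PEG can alter detection. Similar or higher levels with yours argue against misdosing and rapid clearance. Next, measure antibody-conjugated MMAE by immunocapture and LC-MS/MS to confirm that the payload stayed attached. If volume is tight, prioritize that assay. Free MMAE is less useful, as it will be well past its peak by day 7. Keep the plasma at −80°C and aliquot at the first thaw.

For the next study, I'd first give vehicle or your conjugate at 10 mg/kg weekly for four doses, with counts on days 8, 22 and 29 and terminal marrow histology. A hydrophilic linker that neutrophil proteases can still cleave may look clean after one dose yet deplete marrow after several. Then give single doses of 10, 20 and 30 mg/kg, escalating as tolerated, alongside vehicle and vedotin at 10 mg/kg, with five or six rats per group. Take counts before dosing and on days 3, 5, 7 and 14, and plasma at one hour and days 1, 3 and 7. Add liver chemistry and satellite animals for day 4 marrow histology. Confirm antitumor activity too, because poor payload release would also spare the marrow.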